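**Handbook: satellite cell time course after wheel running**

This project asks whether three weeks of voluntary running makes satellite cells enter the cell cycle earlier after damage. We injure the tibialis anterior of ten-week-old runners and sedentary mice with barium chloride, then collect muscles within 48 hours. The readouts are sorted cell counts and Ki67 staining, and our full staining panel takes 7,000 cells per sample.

1. **Inject 10 µL of 1.2% barium chloride in every injured muscle.** This choice matters most. It already costs about half the satellite cells by 18 hours, while 50 µL kills many more and delays division. Do not borrow the larger volume from regeneration protocols. Its effects fade later, so normal healing says nothing about its suitability here.

2. **Deliver it consistently.** Provide anaesthesia and analgesia, and use a microsyringe with a 30-gauge needle. Dispense along the long axis for about ten seconds as you draw back, then wait briefly to limit leakage. This technique is customary and has not been optimised.

3. **Run an 18-hour and a 48-hour pilot.** Include uninjured runners and sedentary mice, since their baselines may differ. For each group, remaining fraction = cells per injured muscle ÷ cells per uninjured muscle. The evidence for 10 µL is narrow, so we need our own numbers.

4. **Verify the loss with Pax7 sections.** This distinguishes missing cells from poor extraction. Between a third and a half should remain at 18 hours. If you see far fewer, review the injection.

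5. **Look for spared tissue at several levels.** A small injection can miss regions, and their resting cells lower the apparent activation. Correct the needle track before considering more solution.

6. **Plan pools from a low yield.** Recovery varies widely, so assume 1,800 cells per muscle until the pilot is done. Dividing 7,000 by 1,800 and rounding up gives four muscles per sample.

7. **Read Ki67 as evidence of cycling.** It does not show that division has finished. Expect about a fifth of cells to be positive in the first two days, rising to about half by day four.

8. **Give absolute counts with every percentage.** The time course describes only surviving cells, and a survival difference between groups could otherwise pass for an effect of running on activation.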